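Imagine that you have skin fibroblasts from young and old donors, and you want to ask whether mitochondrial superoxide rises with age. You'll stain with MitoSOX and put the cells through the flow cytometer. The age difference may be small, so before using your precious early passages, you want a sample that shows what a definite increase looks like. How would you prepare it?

Most people would add rotenone and antimycin A to the growth medium, but that control can stay flat with perfectly good dye. In some renal carcinoma lines, four to six hours of it does almost nothing to MitoSOX. Give the same inhibitors without glucose and the signal climbs steeply. Just remove the glucose, and little happens.

Does that apply to fibroblasts? We don't know, and even the basic result differs between laboratories. So you ask your own cells, using four wells. Two have glucose and two have the same medium without it. In each pair, one gets vehicle and one gets 0.5 micromolar rotenone plus 100 micromolar antimycin A, an unusually heavy antimycin dose. Wait four hours, stain with 5 micromolar MitoSOX for thirty minutes, and wash with PBS. Gate out dead cells with a dye that stays clear of the MitoSOX channel, and compare the medians within each pair.

Do this on spare young and old cultures. If the glucose pair separates clearly, carry on in growth medium. If only the glucose-free pair separates, make that your aging study's control.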